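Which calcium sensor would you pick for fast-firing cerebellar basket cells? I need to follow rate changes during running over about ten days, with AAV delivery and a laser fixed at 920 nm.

I'd pick jGCaMP8f. It excites well at 920 nm, and its fast decay and relatively low calcium affinity leave more room to report changes in cells that already fire tonically. Expect fluorescence to follow a smoothed firing rate, without resolving individual spikes.

The main alternative is jGCaMP8m, which is better if 8f proves too noisy, at the cost of earlier saturation. GCaMP6f is reasonable if you need to match existing data, though it is slower. I'd avoid 8s and 6s, which are more likely to flatten out at high rates.

I'd set it up like this:

1. Use AAV1 with a Cre-dependent, synapsin-driven construct in c-Kit-Cre mice if you can get them. PV-Cre also labels Purkinje cells, whose dendrites will contaminate your signals. In wild types, plain synapsin is workable but less selective.
2. Start around 2 to 5 × 10^12 vg/ml, with 100 to 200 nl per site, about 150 to 250 µm deep. Pilot two dilutions and keep the lower one that gives a usable signal.
3. Check the pilot every two to three days from day 3, rather than waiting the usual three weeks. Near a concentrated synapsin-driven injection, basket cells can be bright within days and deteriorate by about a week, though dilute jGCaMP8f may last much longer. Finish your ten days two to three days before beaded axons, swollen somata or cell loss appear, which may mean treadmill training before injection. If that won't fit, dilute further or try intraperitoneal mannitol (15%, 30 ml/kg, 15 minutes before the virus), which may delay damage. Exclude cells that develop bright, filled nuclei.
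4. Record at 30 Hz, starting with 20 to 50 mW under the objective. Choose somata in the inner third of the molecular layer, since these approaches also label the more superficial stellate cells.
5. Keep the measured power constant and save a reference stack for finding the same cells and checking their health each day.

Use quiet rest within each session as your baseline, because a rolling low percentile can distort sustained responses and hide decreases in firing. Compare running modulation across days, as raw brightness will drift with expression.

Running also moves the cerebellum, and small somata easily slip out of plane. Coexpressing tdTomato gives you a motion control that is dim but usually usable at 920 nm.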